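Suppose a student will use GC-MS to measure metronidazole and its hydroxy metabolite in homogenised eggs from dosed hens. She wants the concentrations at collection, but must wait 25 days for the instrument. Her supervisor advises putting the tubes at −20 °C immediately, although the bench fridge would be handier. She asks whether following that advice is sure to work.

**1. What would happen in the bench fridge?**

Her results would be falsely low. Over about a month at 4 °C, such homogenate typically loses more than half its metronidazole and roughly three quarters of its hydroxymetronidazole. A few micrograms per kilogram can become undetectable. The loss occurs in the stored egg, so it affects GC-MS just as it does any other instrument.

**2. Will the supervisor's advice work?**

Yes. Both compounds remain stable for a month in homogenate frozen promptly at −20 °C, which covers her 25 days. A much longer wait would matter, since three months in the freezer costs around 15% of the drug and 20% of the metabolite.

**3. What should she do, including with any tube left in the fridge for weeks?**

She should freeze each sample as soon as it is blended, date it and analyse it within the month, without correction. A forgotten tube cannot be rescued by applying an average loss. She should freeze it, state its history, and report a detection as a lower limit and a non-detection as inconclusive.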